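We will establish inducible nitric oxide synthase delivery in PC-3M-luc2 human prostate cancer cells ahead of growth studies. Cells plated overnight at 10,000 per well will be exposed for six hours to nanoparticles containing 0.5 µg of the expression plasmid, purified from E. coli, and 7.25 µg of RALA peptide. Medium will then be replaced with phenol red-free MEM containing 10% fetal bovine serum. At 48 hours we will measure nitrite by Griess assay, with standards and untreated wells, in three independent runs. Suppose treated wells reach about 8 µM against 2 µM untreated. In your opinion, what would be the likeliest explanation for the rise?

Inducible nitric oxide synthase makes nitric oxide continuously once expressed, using arginine that MEM supplies, and some of the product accumulates as nitrite. A 6 µM rise is comfortably measurable by Griess assay, and 2 µM is a reasonable background for cells in serum-containing medium.

Since the comparison is with untreated wells, it is worth asking whether the peptide, bacterial CpG DNA or residual endotoxin could induce the cells' own enzyme regardless of the gene delivered. That would require substantial output. Assuming 100–200 µL per well, the rise represents roughly 0.6–1.2 nmol of nitrite from only 10,000 plated cells, which per cell is of the order made by activated mouse macrophages. Those cells respond strongly to bacterial products, but human epithelial cancer cells generally need a combination of cytokines to induce the enzyme, and often make little nitric oxide even then. This culture contains no immune cells or added cytokines, so a response to the delivery materials is very unlikely to account for the increase. The particles themselves are not a meaningful source of nitrite, and the medium containing them is removed at six hours.

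The likeliest explanation is the intended one: RALA delivered the plasmid, and the cells expressed active inducible nitric oxide synthase, raising nitrite about fourfold.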